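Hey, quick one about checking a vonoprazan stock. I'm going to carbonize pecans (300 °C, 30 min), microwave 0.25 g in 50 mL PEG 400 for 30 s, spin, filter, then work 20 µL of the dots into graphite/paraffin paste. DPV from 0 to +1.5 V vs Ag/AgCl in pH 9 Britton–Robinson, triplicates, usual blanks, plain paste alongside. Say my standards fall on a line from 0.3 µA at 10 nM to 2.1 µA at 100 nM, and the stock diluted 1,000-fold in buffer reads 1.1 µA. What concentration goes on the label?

The vonoprazan has a short journey here: from stock into buffer, then to the electrode, where a tiny fraction is oxidized. The carbonizing, spinning and filtering involve only the dots. Anything left behind there affects the electrode's sensitivity, which your calibration accounts for when standards and sample share the same paste.

The first place drug could go missing is the dilution. At pH 9 an appreciable share is neutral, and some could stick to the vessel walls. Tens of nanomolar is far too dilute to precipitate, though, and your standards experience the same buffer at similar concentrations. To shift the answer by 10%, the sample would need to lose about 10% more than the standards do, which is unlikely with fresh dilutions handled alike.

At the electrode, drug could linger in the paraffin or leave oxidation products that dull later scans. A 10% error would take about 0.1 µA of carryover or drift, which should show in your blanks or as a trend across the triplicates. Nothing you describe suggests that. The fumarate counterion, if you have the salt, is hard to oxidize and shouldn't contribute to the peak.

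Your slope is 1.8 µA over 90 nM, or 0.020 µA per nM, with an intercept of 0.1 µA. The diluted sample is therefore (1.1 − 0.1)/0.020 = 50 nM, comfortably within the standards. Multiplying by 1,000, label the stock 50 µM vonoprazan. In mass units, that is about 17 µg/mL as free base or 23 µg/mL as the fumarate.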